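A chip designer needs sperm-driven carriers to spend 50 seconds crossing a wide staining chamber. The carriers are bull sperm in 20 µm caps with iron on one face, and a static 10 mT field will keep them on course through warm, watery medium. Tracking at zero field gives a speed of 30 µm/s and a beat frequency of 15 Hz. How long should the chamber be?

The natural first try is L = vt = 1.5 mm. But tracked speed arises as v = fd, where f is beat frequency and d is advance per beat, here 2 µm. Magnetically restraining the head leaves f nearly unchanged while increasing d about 1.6-fold, probably by altering the flagellar waveform. Therefore,

L ≈ f × 1.6d × t = 15 × 3.2 × 50 = 2,400 µm.

Draft a 2.4 mm chamber. Because the factor has limited support and paths may spiral, measure forward speed at 10 mT and multiply it by 50 seconds before fabrication.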